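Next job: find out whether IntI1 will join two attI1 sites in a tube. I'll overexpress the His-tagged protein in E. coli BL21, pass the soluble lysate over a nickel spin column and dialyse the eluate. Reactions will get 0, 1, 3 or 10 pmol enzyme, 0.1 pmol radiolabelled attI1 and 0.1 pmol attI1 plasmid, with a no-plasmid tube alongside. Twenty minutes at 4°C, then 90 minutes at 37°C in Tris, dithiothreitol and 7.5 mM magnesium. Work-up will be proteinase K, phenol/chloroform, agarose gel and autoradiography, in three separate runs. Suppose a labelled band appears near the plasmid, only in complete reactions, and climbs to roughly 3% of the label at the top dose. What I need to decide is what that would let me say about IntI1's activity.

Your label starts on a short fragment, and a crossover with the plasmid would put it into a roughly plasmid-length linear molecule. Exchange of just one strand pair would leave it in a Holliday junction, which could also run nearby. Label merely bound to protein is released by proteinase K and phenol, and the no-plasmid tube covers fragment aggregates. Undigested covalent intermediates would be lost at the interface, which cannot create a band.

Could carried-over E. coli proteins move the label instead? They would rise with dose too, but RecA-mediated exchange needs ATP and host ligase needs NAD, and you add neither after dialysis. Nuclease resection followed by annealing would require exposing complementary strands in both partners. Those routes are unlikely to capture 3% of the label, whereas IntI1 needs no energy cofactor. A catalytic tyrosine mutant would make the attribution formal.

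You could say that your IntI1 preparation catalyses dose-dependent strand transfer between attI1 substrates in vitro, without added accessory proteins or ATP. Provided the free fragment stays on the gel and is counted, 3% means about 3 fmol joined by 10 pmol of enzyme. That is real but inefficient activity, and it does not establish turnover or exchange of both strand pairs.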